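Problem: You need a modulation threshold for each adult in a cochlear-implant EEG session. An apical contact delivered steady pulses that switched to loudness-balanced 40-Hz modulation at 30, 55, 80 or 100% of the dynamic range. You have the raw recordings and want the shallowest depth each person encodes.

Most people first fit a growth curve to the cortical change response. That response usually disappears below full depth even when modulation remains encoded, so the fit gives inflated or indeterminate thresholds. Instead, test the 40-Hz steady-state response in the modulated part of those trials. Implant artifact can mimic it, so interpolate across each pulse, then regress unwrapped phase lag in degrees on frequency using full-depth runs at 34, 37, 40 and 43 Hz. Slope/360 should be 0.03–0.05 seconds, whereas near zero means artifact. For validated participants, report the shallowest depth passing Hotelling's T² as an upper bound.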